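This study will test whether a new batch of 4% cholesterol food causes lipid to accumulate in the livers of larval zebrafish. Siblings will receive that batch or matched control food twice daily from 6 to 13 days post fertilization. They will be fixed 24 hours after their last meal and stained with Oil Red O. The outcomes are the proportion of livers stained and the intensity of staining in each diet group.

Collection time would need changing if the outcome were darkness under transmitted light. A one-day fast leaves roughly a quarter to a third of cholesterol-fed livers looking clear, so opacity is best scored after two days. Our outcomes come from Oil Red O, which already stains about nine in ten cholesterol-fed livers after one day, and more strongly than it stains controls. We will therefore fix at 24 hours as planned, stain both groups together, score coded images, and compare staining frequency and intensity between diets.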